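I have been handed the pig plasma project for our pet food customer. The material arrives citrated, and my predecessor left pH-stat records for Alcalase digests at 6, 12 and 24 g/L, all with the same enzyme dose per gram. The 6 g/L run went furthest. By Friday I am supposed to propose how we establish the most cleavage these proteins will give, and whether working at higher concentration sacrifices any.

I cannot take 6 g/L as the ceiling. Adding water thinned the salts and anticoagulant, but the enzyme dose fell in step, so their proportion never improved. With bovine plasma, dialysable material can hide around a third of the attainable hydrolysis even in dilute mixtures. I do not know that pig plasma behaves alike, so I need a paired comparison.

I will keep one portion as delivered and dialyse another in the cold room in 14 kDa tubing, renewing the distilled water until it holds near 1 µS/cm. Then I must measure protein again, or the volume change will spoil every loading and dose. Both portions get digested at 6 and 24 g/L, with a free amino group assay to check the titration.

If the dialysed values are higher, the old best run understated the proteins. If the slope also vanishes, I should not blame loading. Nor can I blame citrate without adding it back. Should the factory use plasma as delivered, the untreated figures are still the ones to plan around.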